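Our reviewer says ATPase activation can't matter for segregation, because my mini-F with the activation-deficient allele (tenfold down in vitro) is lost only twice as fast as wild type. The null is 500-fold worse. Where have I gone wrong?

Probably only in relying on one layout. If sopAB sits beside sopC on your mini-F, substantial activation defects can barely affect loss. Full activation isn't needed there, so if the manuscript calls it essential, the reviewer has a point. But "can't matter" goes too far, because a tenfold reduction leaves some activation. The null doesn't settle this, since it removes the protein's other functions too.

Supply each sopAB allele from a lac promoter on a pSC101 vector to a sopC-only mini-F lacking ccd. Start with a host lacking LacI in minimal glycerol, select only for the supply vector, include empty vector, and adjust expression until wild type is fully stable. A small difference can become a hundredfold or more, though why is unsettled. Report both layouts, since this sensitized test doesn't estimate natural loss.

It's also possible that the defect is smaller in cells, where nucleoid DNA and the high local SopB concentration at sopC could rescue weak binding. Titrate SopB in the ATPase assay with DNA present. If the gap closes at high concentration, that explanation gains weight.

Also test an allele with no detectable activation, alongside a hydrolysis-dead SopA (which may have conformational defects too), with protein levels and binding checked throughout. Severe loss would support a threshold, while stability in both layouts without activation would favour the reviewer. Check copy number by qPCR too, as an increase could mask a defect, and put a confidence interval on the twofold difference. Imaging plasmid positions may reveal a defect that loss rates miss, with fewer, brighter foci indicating clustering.

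If you can't add experiments, narrow the claim: "A tenfold reduction in activation in vitro increased loss only twofold, indicating that maximal activation is not required under these conditions. Whether the residual activation is necessary remains untested."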